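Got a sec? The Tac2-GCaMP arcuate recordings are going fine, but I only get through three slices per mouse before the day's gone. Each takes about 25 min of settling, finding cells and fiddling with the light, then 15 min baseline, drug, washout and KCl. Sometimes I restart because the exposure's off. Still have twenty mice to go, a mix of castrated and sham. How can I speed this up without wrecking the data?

Go after the 25 minutes of setup and the restarts, and leave the recording protocol alone so the remaining mice stay comparable with those you've done.

- Save illumination presets, probably one per group. These cells can be several times brighter at rest after castration, so sham settings can saturate castrates, while castrate settings can bury shams in noise. The gap on your rig is uncertain, so check your good recordings and use one preset only if it suits both. Otherwise, hold exposure and gain constant and vary LED power to match baselines. Start with the 90th percentile of pixel intensity below about 30% of the camera's range, and keep KCl peaks below about 70 to 80%. Log the power, check that bleaching is similar, and compare ΔF/F amplitudes cautiously, since higher resting fluorescence shrinks the same rise.
- Take a ten-second test clip. Checking the histogram, focus and drift before the baseline should catch most causes of a restart.
- Overlap the waiting. Find the field during a fixed 10 to 15 minutes of settling under perfusion, using the third ventricle and median eminence under transmitted light, then a brief look with fluorescence.
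- Choose fields by anatomy and draw ROIs afterward. Hunting for bright or active cells is slow and can bias the castrated versus sham comparison.
- Prepare for changeovers. Sort slices by rostrocaudal level during recovery, and have solutions and filenames ready while the previous slice runs.

That could save 10 minutes per slice plus the restarts, which may buy a fourth slice or just an earlier finish. I'd happily take the earlier finish. The mouse is your experimental unit, so a fourth slice usually adds little, and three good ones is a respectable yield.

If the real problem is twenty more recording days, check your existing data to see whether two slices give nearly the same animal means as three. If so, two mice a day with two anatomically matched slices each may be feasible, especially if someone else cuts the second brain. Pair a castrate with a sham and alternate which goes first.

I wouldn't trim the 15-minute baseline if you're measuring spontaneous events, since they can be sparse in either group. Keep the KCl too, because it separates a nonresponder from a dead cell.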